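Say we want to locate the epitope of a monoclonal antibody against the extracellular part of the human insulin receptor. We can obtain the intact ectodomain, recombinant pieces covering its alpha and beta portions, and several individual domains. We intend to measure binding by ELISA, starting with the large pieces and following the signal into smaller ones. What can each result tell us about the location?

The usual approach eliminates every domain inside a negative piece, which wrongly assumes that containing an epitope guarantees displaying it. Write the specific signal at low occupancy roughly as S = k × n × a. Here n is the amount of immobilized protein, a is the fraction offering a bindable epitope, and k covers affinity, antibody concentration and detection.

Each construct has its own n and a, so S can vanish for a large piece and remain high for its domain. This happens with SARS-CoV-2 S1 and its N-terminal domain, though the evidence is slight and whether it carries over to this receptor is an open question.

To find out, measure domains, large pieces and ectodomain together. Match molarity to make n more comparable, and try both coating and tag capture in case a changes. A control antibody binding both domain and piece shows that n exceeds zero, but cannot give a for our epitope.

Pursue any positive domain, and accept it as the location only if ectodomain knockouts and competition with mapped antibodies concur.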